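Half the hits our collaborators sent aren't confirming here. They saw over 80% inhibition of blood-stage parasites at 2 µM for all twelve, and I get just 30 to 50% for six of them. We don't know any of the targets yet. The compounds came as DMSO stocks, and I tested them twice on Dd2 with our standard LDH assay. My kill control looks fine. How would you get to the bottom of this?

I'd first suspect a strain or protocol difference, so get their exact method.

1. Compare timing and readout. Slow compounds look partial at 48 to 72 hours, especially apicoplast inhibitors, which kill in the second cycle. A fast kill control won't reveal this.
2. Compare strains. Dd2 is multidrug resistant, and they may have used 3D7.
3. Match serum or Albumax, since binding reduces free drug.
4. Check the stocks for precipitate, and by LC-MS.

Run dose responses of the six on synchronized rings of both strains, reading at 72 and 120 hours, with chloroquine and clindamycin controls. Seed the longer plate lower. If potency jumps late, test rescue with 200 µM IPP to confirm an apicoplast effect. If the gap persists, swap aliquots and test fresh powder.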